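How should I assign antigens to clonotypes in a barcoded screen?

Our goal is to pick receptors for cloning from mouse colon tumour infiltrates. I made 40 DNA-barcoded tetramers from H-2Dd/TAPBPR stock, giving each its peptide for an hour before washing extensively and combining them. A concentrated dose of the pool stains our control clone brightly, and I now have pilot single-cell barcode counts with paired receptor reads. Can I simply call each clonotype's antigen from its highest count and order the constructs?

Best answer: Hold the order until you know that each barcode still identifies its intended peptide. I would rebuild this library.

An hour is too short to count on clearing TAPBPR from H-2Dd, even with high-affinity peptides, and spin washing leaves bound chaperone where it is. Incompletely loaded tetramers need something like 2.5 times the concentration to reach half-maximal signal, so real binders may be undercounted. That number comes from just one peptide and may differ across your panel. Worse, TAPBPR catalyses exchange, so peptides could have moved between barcodes in the pool. Bright staining at a high dose excludes neither problem.

1. In separate wells, give fresh tetramers a tenfold molar excess of peptide relative to MHC monomer. Allow a full night at 4 °C, without trading time for heat or more peptide. Include a well with no peptide.
2. Make sure the biotinylated barcodes are attached, then block for an hour at room temperature with biotin in tenfold molar excess.
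3. Wash every member separately with roughly 1,000 volumes of PBS over a 100 kDa spin filter.
4. Examine each by SDS-PAGE. You want heavy chain, β2-microglobulin, streptavidin and any protein fluorophore, with nothing matching the control's TAPBPR band near 45–50 kDa.
5. Withhold any member that keeps the band. Extend its incubation, establish that its peptide binds, then wash and inspect it again.
6. Combine only the cleared members, store them at 4 °C and finish the screen within three weeks.
7. Titrate on your control clone against refolded and irrelevant-peptide reagents, then repeat the pilot.

H-2Dd can also hold TAPBPR while carrying peptide. If that stalls production, the α3 mutation M228T is an option, provided you validate its staining.

With the new counts, look for barcode enrichment above negative controls across cells of a clonotype, and confirm candidates with individual tetramers.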